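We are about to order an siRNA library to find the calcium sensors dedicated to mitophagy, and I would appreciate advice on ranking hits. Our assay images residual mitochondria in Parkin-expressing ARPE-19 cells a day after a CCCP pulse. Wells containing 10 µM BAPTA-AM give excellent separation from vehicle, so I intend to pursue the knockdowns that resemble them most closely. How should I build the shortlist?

Your reference wells contain enough BAPTA-AM to risk blocking autophagy overall, so matching them could select general degradation genes. Reset that benchmark before ranking anything. Compare 0, 2.5, 5 and 10 µM, with and without CCCP, calculating flux as normalized LC3-II after bafilomycin A1 (200 nM, 2 h) minus LC3-II in partner wells without it. Adopt a concentration that hinders clearance while keeping flux near vehicle, if one exists. Limited RPE1 evidence favors 5 µM, which your blots must confirm. Then shortlist only knockdowns that retain mitochondria and pass the same flux test.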